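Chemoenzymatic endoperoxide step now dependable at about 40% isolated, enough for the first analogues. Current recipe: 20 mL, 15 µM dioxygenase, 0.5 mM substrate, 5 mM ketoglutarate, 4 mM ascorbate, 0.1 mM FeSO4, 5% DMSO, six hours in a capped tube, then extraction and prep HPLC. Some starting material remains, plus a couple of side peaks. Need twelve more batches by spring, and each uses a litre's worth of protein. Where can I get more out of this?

My best bet is oxygen supply. Air-saturated buffer holds only about 0.25 mM, and both endoperoxide formation and ketoglutarate turnover consume it, as does ascorbate oxidation. Run the 20 mL in a 125 to 250 mL flask with a breathable cover, shaking at about 150 rpm without foaming.

Product breakdown is another likely loss. Most of your iron is unbound, and free Fe(II), kept reduced by ascorbate, can rearrange endoperoxides, so check whether your side peaks have the product's mass. Try omitting the FeSO4, since enzyme purified without chelators may carry enough iron of its own. If activity drops, titrate back up to about one equivalent (15 µM). Judge by endoperoxide formed rather than substrate consumed, and stop as soon as product plateaus.

Then there's enzyme inactivation, since you're getting only about 13 isolated product molecules per enzyme. Add catalase at 0.1 mg/mL, make the ascorbate and any iron fresh, and try feeding the enzyme in three portions.

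Compare these changes in 200 µL reactions, with a capped control at your current iron level and headspace ratio, sampling at 0.5, 1, 2, 4 and 6 hours. If a stalled reaction restarts on aeration, it's oxygen, and if only fresh enzyme helps, it's inactivation. Side peaks growing at the product's expense indicate breakdown or overoxidation. Then retest the winner with 5 and 7.5 µM enzyme, scaling any iron to match.

Compare crude and isolated yields too. Quench with 2 mM EDTA, extract promptly, evaporate below 30 °C and recover the starting material. If protein demand stays high, grow one large batch and freeze single-use aliquots.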